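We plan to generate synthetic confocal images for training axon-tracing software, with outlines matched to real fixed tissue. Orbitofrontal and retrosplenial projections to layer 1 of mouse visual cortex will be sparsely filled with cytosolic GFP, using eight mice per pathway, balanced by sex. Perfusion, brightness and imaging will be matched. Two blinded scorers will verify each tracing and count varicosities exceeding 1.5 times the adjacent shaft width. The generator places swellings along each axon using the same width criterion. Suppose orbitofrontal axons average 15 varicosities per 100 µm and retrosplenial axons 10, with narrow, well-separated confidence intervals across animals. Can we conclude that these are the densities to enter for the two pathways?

We should first ask what could make an axon look beaded in these images. Perfusion and aldehyde fixation can produce swellings through ischemic and osmotic stress, and can shrink the intervening shafts. Matching perfusion does not guarantee equal effects, because axons of different caliber may respond differently. Some of the gap between 15 and 10 could therefore arise during preparation.

That would matter if we were estimating synapse numbers or the shapes of living axons. Our target, though, is the outline of fixed axons. A swelling produced by fixation is something the tracing software will encounter, so it belongs in the count.

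Next we consider GFP. A cytosolic fill makes thicker regions brighter, and strong expression can itself alter morphology. Confocal blur also widens thin shafts proportionally more than large swellings, changing which ones pass the 1.5-fold threshold. But brightness and imaging are matched, and the remaining effects are part of the appearance we want to reproduce. Our numbers describe outlines as imaged under these conditions, which is also the sense in which the generator's outlines should match.

Could we be counting one thing and generating another? We would be if the generator's parameter meant boutons or swellings of any size, but it uses the same width criterion as the scorers. Sparse labeling and two blinded checks make crossings and scoring bias unlikely explanations. With eight mice per pathway, balanced sexes and narrow intervals calculated across animals, we are also not mistaking many axons from one unusual mouse for a reproducible difference.

The measurement thus matches the parameter, and the risk that it differs from living anatomy does not affect this use. We can enter 15 varicosities per 100 µm for orbitofrontal axons and 10 for retrosplenial axons.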